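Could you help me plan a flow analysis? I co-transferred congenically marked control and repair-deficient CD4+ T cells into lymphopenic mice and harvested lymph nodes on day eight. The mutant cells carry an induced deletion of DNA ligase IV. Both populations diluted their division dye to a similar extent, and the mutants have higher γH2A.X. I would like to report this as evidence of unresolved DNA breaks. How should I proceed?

Your reading is reasonable. γH2A.X can fall despite accumulating lesions when proliferating T cells lack an incision enzyme such as Apex1 and cycle poorly. Ligase IV seals existing double-strand breaks, so its loss leaves them signaling, and your cells are still dividing.

Go ahead with the standard comparison. Gate live singlets, exclude apoptotic cells, and calculate mutant over control intensity for each mouse. Report ratios above one as consistent with persistent breaks. Staining results in repair mutants vary among labs, so check that your increase holds at matched DNA content.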